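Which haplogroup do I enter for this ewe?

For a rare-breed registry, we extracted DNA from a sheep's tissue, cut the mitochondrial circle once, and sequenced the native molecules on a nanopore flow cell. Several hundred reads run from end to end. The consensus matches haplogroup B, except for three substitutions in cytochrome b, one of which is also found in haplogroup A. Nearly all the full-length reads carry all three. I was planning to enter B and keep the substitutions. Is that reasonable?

Best answer: Yes, enter B. What settles it is that your reads cover entire native molecules. Each one shows the cytochrome b substitutions physically joined to the B markers, so they come from the same animal.

I would answer differently for a consensus pieced together from individual PCRs. With that design, a patch resembling another haplogroup can mean that products from two sheep were combined. Either portion might belong to your ewe, however small it is, and getting the patch a second time would not authenticate everything else. Both portions would have to be amplified afresh from her extract. You had no products to combine, and your reads already demonstrate the linkage.

Sharing a single substitution with A is unremarkable, because the same site can mutate independently in different maternal lines. Just give the three positions the attention you would give any nanopore call. See whether they lie beside homopolymers, and whether forward and reverse reads agree. If they look sound, leave them in the consensus and register the sequence as her B haplotype.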